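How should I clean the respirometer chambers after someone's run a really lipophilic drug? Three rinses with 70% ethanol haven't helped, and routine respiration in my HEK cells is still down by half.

Switch to long soaks in absolute ethanol, followed by a wash with sacrificial cells. Lipophilic drugs lodge in the stoppers, O-rings and stirrer coatings, and brief 70% rinses extract them poorly. Assuming an Oroboros or similar glass chamber, I'd do this:

1. Rinse five times with water so that ethanol doesn't fix protein onto the surfaces.
2. Fill with absolute ethanol, including the stopper capillary, and stir for 20 to 30 minutes. Repeat three times with fresh ethanol. Check the manual first if any part is acrylic, which ethanol can crack.
3. Rinse well with water, then stir a dense suspension of spare cells or liver homogenate at 37°C for 30 minutes, and repeat with a fresh batch. Membranes soak up drug that solvent leaves behind, and frozen material works. Medium with 1 to 2% fatty acid-free BSA is a reasonable substitute.
4. Wash with water, 70% ethanol and absolute ethanol, finish with at least five water rinses, and recalibrate.

Clean the titration syringes too, and replace any shared medium they may have touched, or you could recontaminate the chamber immediately.

To check the result, run one batch of HEK cells in the cleaned chamber and in one that never saw the drug, ideally on another instrument. Compare both routine and uncoupled rates, since maximal respiration usually reveals residual inhibition more readily. Matching, normal rates mean you're done. If both are low, look at cell count, viability, medium and calibration instead.

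If only the exposed chamber stays low, swap in a clean stopper and stirrer to see whether the inhibition goes with them. Then dismantle the chamber, soak the glass and stirrer separately in ethanol overnight, and replace the O-rings, sensor seal and membrane. Keep the sensor itself out of the soak, and rerun the instrumental background after reassembly.

Ask what the drug dissolves best in, too. If it's poorly soluble in ethanol, soak the removed glass in that solvent first.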